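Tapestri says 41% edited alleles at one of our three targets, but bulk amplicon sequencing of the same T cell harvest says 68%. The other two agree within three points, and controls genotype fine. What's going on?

Most likely Tapestri is undercounting long deletions at that locus, which unedited controls wouldn't reveal. I'd check these in order.

1. Short amplicons can lose deletions over roughly 40 bp despite intact primer sites, possibly because shortened products are recovered poorly. Compare indel-length histograms between assays. If only long deletions are depleted, test a longer amplicon whose reads still cover the cut.
2. The caller may be discarding indels. Run that amplicon's raw Tapestri reads and the bulk reads through CRISPResso2 with matching settings. If both approach 68%, fix the filters and call the cells again.
3. Deletions may remove a Tapestri primer site, or the reads may barely reach the cut. Map the common bulk alleles against the amplicon and look for extra missing genotypes in edited cells. The fix is a redesigned amplicon or longer reads.
4. Bulk PCR may favor shorter deletion products. Repeat with wider primers and fewer cycles.

If it remains unresolved, use a drop-off digital PCR assay with a reference locus. Hold off reporting zygosity there until then.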